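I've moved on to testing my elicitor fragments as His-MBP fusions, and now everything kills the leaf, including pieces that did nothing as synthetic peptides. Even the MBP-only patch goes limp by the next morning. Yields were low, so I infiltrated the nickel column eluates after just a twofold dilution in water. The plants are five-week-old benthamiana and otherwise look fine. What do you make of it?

My best bet is the elution buffer. A typical nickel eluate contains 250 to 500 mM imidazole and 300 to 500 mM NaCl, and half that strength can easily collapse a leaf overnight. Since MBP alone does it too, these infiltrations can't yet tell you anything about your fragments.

The quickest check is to put the following side by side on leaves of three plants:

- Infiltrate fresh elution buffer diluted twofold. Collapse here shows that the buffer is enough to explain the damage.
- Repeat the diluted MBP eluate as your reference.
- Try MBP after buffer exchange, at the same protein concentration. This should stay healthy.
- Include the new buffer alone to check for handling damage.

For the exchange, use a desalting column or dialyse against two or three changes of 10 mM MES at about pH 6. If the fusions precipitate, try 10 mM phosphate at pH 7 with 25 to 50 mM NaCl. With low yields, a 10 or 30 kDa centrifugal concentrator is handy because it also concentrates the sample, and three tenfold rounds bring imidazole below 1 mM.

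Afterwards, spin out any precipitate, remeasure the protein and check it on a gel. Imidazole can inflate A280 readings, and fusions often get clipped back to MBP, so you may have less intact material than you think. Test at matched concentrations, say 0.1, 1 and 5 µM, with the full elicitor as a positive control, and score daily for five days.

If exchanged MBP still causes damage, suspect E. coli contaminants, which make up more of the eluate when expression is poor. Add an amylose purification step, exchange again, and compare with a mock preparation from cells lacking the construct. Using less nickel resin next time will also improve purity. Should the background persist, agroinfiltrate the fragments with a signal peptide, keeping the short ones on a carrier. Synthetic peptides remain useful for oxidative burst assays, but don't rule out a fragment because its free peptide fails to kill, since it may still do so as a clean fusion.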